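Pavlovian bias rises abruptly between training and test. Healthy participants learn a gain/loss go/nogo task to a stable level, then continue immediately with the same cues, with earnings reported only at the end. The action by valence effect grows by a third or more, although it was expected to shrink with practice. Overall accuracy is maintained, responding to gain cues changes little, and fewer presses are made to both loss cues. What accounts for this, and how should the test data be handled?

The likeliest cause is the removal of trial-by-trial feedback. Loss cues still inhibit pressing, but successful avoidance is no longer confirmed and missed presses go uncorrected. Go-to-avoid accuracy falls while nogo-to-avoid accuracy rises, so bias grows with overall accuracy unchanged. The mechanism is unsettled: people may feel less control and respond more reflexively, or simply become cautious while go-to-win stays near ceiling. Fatigue or forgetting should be more gradual and less selective, and practice need not shrink bias.

Keep the test data, but analyse them as a separate condition. Fit a mixed logistic model of accuracy with action, valence, phase and their interactions, and report all four cells. In learning models, stop outcome updates at test and compare letting the Pavlovian weight, general go bias or both differ by phase.

Plot presses around the transition to check for a step. Since feedback is confounded with order, confirm the explanation with counterbalanced blocks with and without outcomes. Bias should fall when feedback returns.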